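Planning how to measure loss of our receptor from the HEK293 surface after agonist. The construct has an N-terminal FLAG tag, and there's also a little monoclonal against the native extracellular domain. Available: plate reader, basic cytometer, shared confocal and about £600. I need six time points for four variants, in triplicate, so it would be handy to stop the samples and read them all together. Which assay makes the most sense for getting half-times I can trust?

I'd use flow cytometry with a directly labelled anti-FLAG antibody, staining cold after agonist and then fixing. It measures the remaining surface receptor, lets you exclude dead cells and should fit your budget. Your 72 samples, plus controls, can be read together.

- Use stable lines or matched, modest expression, since overexpression can saturate internalisation.
- Add saturating agonist at 37°C in a reverse time course, so everything ends together. Try 0, 2, 5, 10, 30 and 60 minutes, adjusting after a pilot.
- Stop with ice-cold PBS and detach cold with EDTA. Avoid trypsin, which can cleave the tag.
- Stain with titrated antibody and a fixable viability dye for 45 minutes on ice. Wash, fix in 2% PFA for 15 minutes, wash again and read within a day.
- Include untransfected cells and vehicle controls.

Subtract background from median fluorescence, normalise to time zero and fit an exponential decay with a free plateau. Get your errors from three separate days. These half-times describe net loss, including any recycling.

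Choose the M2 clone, because M1 needs calcium. Save the native monoclonal for confirming key points, provided agonist doesn't block its binding.

If cytometer time is tight, use an anti-FLAG ELISA on fixed, unpermeabilised cells in poly-D-lysine plates, though cell loss adds noise. Use the confocal only to confirm that the receptor moves inside.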